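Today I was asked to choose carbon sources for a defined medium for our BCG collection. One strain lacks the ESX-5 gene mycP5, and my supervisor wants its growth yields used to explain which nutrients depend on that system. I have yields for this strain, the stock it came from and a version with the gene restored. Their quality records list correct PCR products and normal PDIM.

Those records leave me unsure that the envelopes are comparable. BCG needs ESX-5 to grow, and in related mycobacteria a porous outer membrane lifts that requirement. Whoever isolated this clone may have unwittingly selected such a defect, which can coexist with normal PDIM. I'm extrapolating from sparse evidence in other species, so I'll check directly.

I'll compare ampicillin–clavulanate zones on lawns of all three strains, with three or more replicates. The M. marinum disc dose is 200 µg ampicillin with 25 µg clavulanic acid, and I must first see whether it separates our BCG parent from a leaky control. I'll express zones as π × (diameter/2)² and use ethidium bromide uptake for close calls.

The decisive question is whether extra sensitivity remains after mycP5 is restored. If it does, and PE_PGRS secretion has returned, I probably have a second defect that could also admit nutrients. I would then link only the yield changes corrected by complementation to mycP5, and avoid generalizing from this clone to the collection.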